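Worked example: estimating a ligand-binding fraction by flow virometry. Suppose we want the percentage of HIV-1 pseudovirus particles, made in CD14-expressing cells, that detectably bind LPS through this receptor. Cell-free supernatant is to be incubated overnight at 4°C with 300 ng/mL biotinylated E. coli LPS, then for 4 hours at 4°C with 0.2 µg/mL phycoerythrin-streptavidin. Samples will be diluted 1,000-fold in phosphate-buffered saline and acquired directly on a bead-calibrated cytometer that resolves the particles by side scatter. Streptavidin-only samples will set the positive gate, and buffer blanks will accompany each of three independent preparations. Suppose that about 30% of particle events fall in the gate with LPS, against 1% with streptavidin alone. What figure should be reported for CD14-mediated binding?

The cytometer registers phycoerythrin on anything with particle-like scatter, regardless of how it is attached. The streptavidin-only sample shows that staining requires biotinylated LPS, so the question is whether particles without CD14 would also approach 30%.

One route would be insertion of lipid A directly into the envelope. However, LPS is held tightly in its own aggregates, and spontaneous transfer into a cholesterol-rich bilayer is slow, especially at 4°C. Serum transfer proteins could assist it, but 300 ng/mL is only roughly 15–30 nM, a range suited to high-affinity CD14 binding, whereas substantial passive membrane loading generally takes microgram per millilitre concentrations and warmth. To change the reading, insertion would have to put multiple detectable labels on a large share of particles. A small background is more likely.

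Another route is LPS aggregates coated with streptavidin, which remain present because there is no wash. Most should scatter less than virions, and the 1,000-fold dilution makes coincidence with free label unlikely to matter. They would have to rival the particles in number within the scatter gate to explain the result. A sample of medium with both staining reagents would reveal them, as buffer blanks cannot.

Finally, CD14-bearing extracellular vesicles can overlap virions in scatter. Their binding would still be receptor-mediated, but without a viral marker the denominator is properly described as particle events.

The figure to report is about 29% of gated particles detectably binding LPS above background, from 30% minus 1%, and CD14 is the likeliest explanation for most of it. Particles made without CD14, or treated with a blocking antibody, would confirm that attribution and are expected to stain near background, with any excess subtracted. Particles carrying too little label to detect will be counted as negative.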